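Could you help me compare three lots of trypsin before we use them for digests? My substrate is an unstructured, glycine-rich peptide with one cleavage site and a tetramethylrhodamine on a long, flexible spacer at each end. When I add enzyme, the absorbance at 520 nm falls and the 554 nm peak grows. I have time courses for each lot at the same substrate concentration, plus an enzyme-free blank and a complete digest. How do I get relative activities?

Take the disappearance of the stacked-dye band as a direct measure of cleavage. Stacking can run opposite to proximity when short tethers and a rigid protein scaffold keep neighboring rhodamines from aligning. Your dyes already turn freely on a floppy chain, and cleavage sends them off on separate fragments, so the standard analysis applies.

1. Subtract the buffer background and confirm that the enzyme-free trace is flat.
2. Using absorbance at 554 nm, compute the fraction cleaved as f = (A − Aintact)/(Adigest − Aintact). Your blank and complete digest supply the two endpoints, provided that their substrate concentrations match the assay.
3. Fit a straight line to f against time over roughly the first tenth of the reaction.
4. Multiply the slope by the starting amount of substrate and divide by the mass of enzyme added to obtain specific activity.
5. Divide each activity by that of your reference lot.

Keep buffer and temperature identical, and check that halving the enzyme halves the rate. Absorbance alone is sufficient for this comparison.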